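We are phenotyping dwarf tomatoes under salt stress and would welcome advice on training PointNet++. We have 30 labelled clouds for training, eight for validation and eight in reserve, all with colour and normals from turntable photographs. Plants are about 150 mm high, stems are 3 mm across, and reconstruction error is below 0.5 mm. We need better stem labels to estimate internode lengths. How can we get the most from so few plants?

Try coordinate jitter much wider than your stems. Noise matched to reconstruction error may do almost nothing, whereas a standard deviation of roughly 6 to 16 mm could add around 15 points of stem F1 if the model is badly overfitted. It probably forces the network to use features other than memorised positions.

1. Divide coordinates by plant height and fix the normals before adding noise.
2. On each training load, replace every coordinate x with x + σz, where z is a new standard normal draw. Turn clipping off. Preserve colours, normals and labels, and evaluate on clean clouds.
3. Run σ = 0, 0.02, 0.04, 0.08 and 0.12 with several seeds. Keep settings that obliterate the organs, and go higher if validation scores are still rising.
4. Choose within the stem F1 plateau, since the class average can mute the benefit. Check that validation loss no longer climbs, then score your reserved plants.

This advice rests on little evidence, and early stopping or other augmentations may shrink the gain. Your σ = 0 runs will show what it is worth.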